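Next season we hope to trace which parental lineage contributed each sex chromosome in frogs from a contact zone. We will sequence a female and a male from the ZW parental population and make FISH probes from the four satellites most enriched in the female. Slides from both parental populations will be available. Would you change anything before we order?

Yes. Keep your top candidate, but replace the others with abundant families near a 1:1 ratio, considering the very commonest. Read totals include autosomes and ignore location, so they can overlook an arm difference between Z and W or promote an autosomal variant, though each has been seen mainly with one satellite in one frog.

Hybridize to several animals per sex from both parental populations, including your sequenced pair, because a pattern can be absent in related lineages. Assign parentage only with signals consistent within lineages and different between them.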